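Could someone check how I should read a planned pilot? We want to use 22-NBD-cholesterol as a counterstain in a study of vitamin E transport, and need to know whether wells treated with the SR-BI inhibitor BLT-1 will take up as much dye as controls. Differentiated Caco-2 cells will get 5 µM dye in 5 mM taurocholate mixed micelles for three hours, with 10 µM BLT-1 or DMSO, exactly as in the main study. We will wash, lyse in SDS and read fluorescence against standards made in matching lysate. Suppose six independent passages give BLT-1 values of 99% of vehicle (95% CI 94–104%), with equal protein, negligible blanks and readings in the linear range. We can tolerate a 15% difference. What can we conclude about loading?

Your interval runs from 6% below vehicle to 4% above, comfortably inside the 15% you can tolerate. With six independent passages, that would be positive evidence of similar loading, provided the fluorescence fairly represents the dye in the wells.

NBD brightness depends on its surroundings, so readings in intact cells could confuse amount with location. SDS largely removes that difficulty by putting the dye into a common detergent environment, and your standards share it. BLT-1 could conceivably absorb or emit light, but little should remain after washing, and the blanks and matching lysate argue against interference. Equal protein makes cell loss unlikely, linear readings exclude detector saturation, and DMSO is present on both sides.

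Taurocholate does more than carry the dye, since it can perturb membranes and favour passive entry. Three hours may also allow an early difference in uptake rate to disappear. Either could conceal a contribution from SR-BI, which would matter if you were asking how the dye gets in. You are asking how much is there under the exact conditions of the main study, so both are legitimate parts of the loading procedure. For the same reason, you do not need to demonstrate receptor inhibition to interpret this comparison.

Washing could remove some dye or leave some on the cell surface, and lysis merges all the compartments. Your measurement is therefore total dye retained after washing. Dye stuck to plastic could contribute, but a confluent monolayer and micelles that keep it soluble make that unlikely to dominate.

I would conclude that 10 µM BLT-1 leaves total dye loading equivalent to vehicle, within your tolerance, and go ahead with the counterstain without further pilot work. Just keep the micelle preparation and timing the same in the main study. Given those numbers, I would be quite confident in that conclusion, which applies to loading under this protocol and leaves open whether SR-BI can transport the dye.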